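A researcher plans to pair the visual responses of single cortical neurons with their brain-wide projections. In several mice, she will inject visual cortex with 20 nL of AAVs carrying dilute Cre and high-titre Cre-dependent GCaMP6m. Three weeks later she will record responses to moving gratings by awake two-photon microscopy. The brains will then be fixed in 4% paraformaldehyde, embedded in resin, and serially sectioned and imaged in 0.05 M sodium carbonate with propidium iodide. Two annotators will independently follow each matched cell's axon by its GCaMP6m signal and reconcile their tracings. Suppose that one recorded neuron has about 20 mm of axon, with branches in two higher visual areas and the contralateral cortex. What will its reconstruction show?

My first question is whether GCaMP6m will be visible in a thin, fixed axon. It is designed to be dim without calcium, and dehydration and resin embedding quench GFP-type proteins further. If it stayed that dim, I'd expect a soma, dendrites and an axon that faded out well before its targets.

But both kinds of dimness arise largely from protonation of the chromophore. Calcium brightens GCaMP mainly by lowering the chromophore's pKa, so that it becomes deprotonated at physiological pH. A 0.05 M sodium carbonate bath is at roughly pH 11, well above the pKa of even the calcium-free form. It should therefore switch on intact protein at each freshly cut surface without needing calcium. Some protein will be lost in processing, but I wouldn't expect the severalfold remaining deficit needed to hide main branches. The red, mainly nuclear and somatic propidium iodide signal should provide landmarks without masking them.

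Next I wonder whether the label reaches far enough. Dilute Cre limits how many cells express, while the high-titre reporter keeps each one bright. Three weeks is a reasonable time to fill an axon, and the 20 mm is shared among branches, so the longest path is considerably shorter. Any shortfall should mostly affect the finest distal twigs.

Finally, could the tracing jump to another cell's axon? That is most likely near the injection, but a 20 nL sparse injection leaves few competing fibres, and independent tracing should expose most ambiguous crossings.

I expect the reconstruction to show the recorded neuron's local arbor and its branches into both higher visual areas and across the corpus callosum to the contralateral cortex. The traced length should approach 20 mm, probably falling somewhat short through missed fine terminals, and she can reasonably pair that projection pattern with the cell's grating responses.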